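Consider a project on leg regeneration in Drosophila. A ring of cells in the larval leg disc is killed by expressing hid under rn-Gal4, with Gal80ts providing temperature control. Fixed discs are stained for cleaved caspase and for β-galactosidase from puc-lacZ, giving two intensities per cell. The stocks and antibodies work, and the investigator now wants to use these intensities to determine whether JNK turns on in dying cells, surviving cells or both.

Keep the hid pulse short and follow it with recovery, starting with about 6 h of each. This choice follows from how a cell acquires its two signals.

Suppose a cell activates caspases at time c. Its reporter needs transcription, translation and accumulation, so it becomes visible only after a lag L of some hours. At a later interval D after caspase activation, advanced apoptosis has depleted the signal, probably through the death process itself. A dying cell that activated JNK therefore looks positive only if the fixation time T satisfies:

c + L < T < c + D.

Survivors escape the upper limit imposed by death. Fixing straight after a short pulse violates the lower limit, so hardly anything seems to respond. An overnight pulse plus recovery carries many dying cells beyond the upper limit, so only survivors seem to respond. A short pulse with recovery aims between the two, at the cost of less killing.

The procedure follows:

1. Include UAS-GFP to mark the driver domain, and raise larvae at 18 °C.
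2. Shift them to 30 °C for 6 h, return them to 18 °C for 6 h, and dissect.
3. Because L and D are unknown for this tissue, also fix at 0, 12 and 24 h of recovery, with identically shifted controls lacking hid.
4. If caspase is active and the reporter is at baseline, extend recovery. If death is widespread and only survivors are labeled, shorten the pulse.
5. Score reporter, caspase and GFP separately. A labeled survivor within the GFP domain may be responding to its own Hid, so it does not establish signaling from neighbors.

The inequality is a simplification. The starting times come from qualitative wing disc imaging, which does not separate pulse length and cooling from total elapsed time, so let the leg disc series decide.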